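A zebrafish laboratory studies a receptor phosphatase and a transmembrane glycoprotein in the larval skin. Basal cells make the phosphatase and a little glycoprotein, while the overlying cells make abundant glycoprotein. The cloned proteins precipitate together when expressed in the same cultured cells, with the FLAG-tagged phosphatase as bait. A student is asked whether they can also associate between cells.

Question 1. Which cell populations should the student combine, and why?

Answer. She should combine cells expressing both phosphatase and glycoprotein with cells expressing a distinguishable glycoprotein, and look specifically for that second version. For example, the bait cells can receive Myc-glycoprotein while only their neighbours receive HA-glycoprotein.

Basal cells make both proteins, and even low expression counts. The phosphatase may need glycoprotein alongside it before it can hold a copy from another cell. If so, giving each population a single protein would yield a convincing, repeatable negative simply because part of the complex had been left out.

Question 2. How should she carry out and control the experiment?

Answer. She first checks the host cells for their own version of the glycoprotein and positions the tags on the cytoplasmic side without disrupting binding motifs. She then prepares these pairs with similar bait and HA levels.

| Pair | First population | Second population |
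|---|---|---|
| A | Bait | HA-glycoprotein |
| B | Bait and Myc-glycoprotein | HA-glycoprotein |
| C | Myc-glycoprotein | HA-glycoprotein |
| D | Bait and Myc-glycoprotein | Empty vector |

She mixes each pair roughly 24 hours after transfection and cultures it for about 48 hours. For sample E, she grows and lyses the populations of B separately before pooling them. She precipitates FLAG from every sample and probes inputs and precipitates for FLAG, Myc and HA.

Question 3. What may she conclude from the blots?

Answer. Myc cannot settle the question, since it can be recovered within or between cells. She calculates HA divided by recovered FLAG. This must exceed D, which measures cross-reactivity, and E, which measures association in the lysate. The bait-free pair C must be clean.

If only B passes, the result supports an intercellular complex requiring glycoprotein in the bait cell. If A also passes, added glycoprotein is dispensable. If neither passes, association went undetected in this system. No outcome proves direct binding or a function in skin. Support for this kind of dependence is limited, which is why she compares A with B.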